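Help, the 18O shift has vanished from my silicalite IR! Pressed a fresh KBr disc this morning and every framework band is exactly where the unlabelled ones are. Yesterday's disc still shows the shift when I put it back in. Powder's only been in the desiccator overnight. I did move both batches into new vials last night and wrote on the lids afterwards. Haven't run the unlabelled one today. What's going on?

You most likely swapped the lids or labels last night and pressed today's disc from the unlabelled batch. Yesterday's disc shows that the spectrometer is fine, and framework 18O won't exchange away overnight in a desiccator.

1. Press a disc from the vial marked unlabelled, using a clean spatula, mortar and die. About 1 mg in 200 mg of dry KBr is plenty. Run it alongside yesterday's and today's discs with the same settings. Compare the bands near 800 and 1100 cm⁻¹, relying on the weaker one if the strong one saturates.

2. If that disc shows the shift, the vials are swapped and your material is safe. Relabel both, note the correction in your notebook, and check anything else taken from them since the transfer.

3. If it shows no shift, make another disc from the vial marked 18O, as you may simply have picked up the wrong vial this morning. A shift this time settles it.

4. If neither vial gives a shift, the unlabelled batch may have gone into both. Look for the old vials and any remaining powder before anything gets washed or binned. Even the residue on the walls can be enough for a disc, and comparing the vial contents with your recorded batch masses may show what went where.

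If you get a partial shift or broadened bands, suspect that the batches were mixed, and don't use that powder for quantitative work. Should the IR remain ambiguous, Raman on the loose powders gives an independent check without using any up.

Keep yesterday's disc in the desiccator, since it is your one verified labelled reference. For future transfers, label the body of each vial before filling it, and have only one batch open at a time.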